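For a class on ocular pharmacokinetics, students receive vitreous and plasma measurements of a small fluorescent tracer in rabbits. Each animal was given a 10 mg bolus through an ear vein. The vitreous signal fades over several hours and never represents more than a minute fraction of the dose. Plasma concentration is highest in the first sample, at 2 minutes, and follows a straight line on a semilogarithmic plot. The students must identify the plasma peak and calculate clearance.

**1. How do these measurements arise?**

The bolus mixes into the circulation and is then eliminated, while a trace enters the eye and washes out. Plasma therefore peaks essentially at injection, as the first sample suggests.

**2. Does the slow vitreal decline call for a delay in the plasma model?**

It does not. That concern arises when the dose starts in the vitreous and may cross a slow intermediate stage before reaching blood, potentially shifting a small molecule's peak to 10–24 hours. Evidence for this varies between laboratories, so with that route you should simulate direct and delayed entry and check both against early and late samples. This tracer went into an ear vein, and too little returns from the eye to matter.

**3. How should clearance be calculated?**

Use the usual bolus model. Regress the natural logarithm of plasma concentration on time, obtaining slope −k and intercept ln C0. Then V = 10 mg/C0, and clearance is k·V. Inspect the residuals to confirm that one exponential is adequate.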